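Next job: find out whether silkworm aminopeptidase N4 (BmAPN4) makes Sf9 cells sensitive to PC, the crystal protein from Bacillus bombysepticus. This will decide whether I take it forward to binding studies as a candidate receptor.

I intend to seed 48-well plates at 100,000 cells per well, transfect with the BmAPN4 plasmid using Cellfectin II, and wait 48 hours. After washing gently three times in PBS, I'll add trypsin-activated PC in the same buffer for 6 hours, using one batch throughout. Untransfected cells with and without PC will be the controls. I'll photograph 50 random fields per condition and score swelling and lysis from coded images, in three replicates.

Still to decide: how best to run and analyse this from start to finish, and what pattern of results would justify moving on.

Your cultures will differ in lipid exposure and foreign protein expression as well as in receptor activity, so consider whether transfection alone could produce the damage. To mislead you, it would have to cause substantial swelling and lysis during the assay. Cellfectin II is usually well tolerated by Sf9 cells at recommended doses, and you allow 48 hours before washing away most dead cells. I would expect a small background, unlikely to mimic a strong toxin response, and a few extra wells will measure it.

Six hours in PBS is also somewhat stressful, since standard PBS is more dilute and more alkaline than Sf9 medium. However, all wells share that exposure, and your untreated cells will reveal whether it matters. It would only spoil the comparison if those cells were already widely swollen or detached.

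Run the plan with untransfected, empty-vector and BmAPN4 cells, each with PC or matched activation buffer, including any residual trypsin. Use an insect-active promoter and confirm surface expression and the fraction transfected in parallel wells. Fix the PC dose and scoring criteria beforehand, and photograph before treatment and at six hours without further washing. Record total cells as well as damaged ones, because fully lysed cells disappear from the count. Pool the fields into one damaged fraction per condition per transfection, subtract the matching buffer value, and compare that PC-dependent increase between BmAPN4 and the controls.

Move on to binding studies if PC produces clearly more swelling and lysis in BmAPN4 cells in all three transfections, while BmAPN4 cells in buffer remain near baseline. Expect only part of the population to respond, roughly in line with transfection efficiency. That pattern would support BmAPN4 as a sensitising factor and candidate receptor. No difference despite good surface expression would mean that it is insufficient alone under these conditions.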